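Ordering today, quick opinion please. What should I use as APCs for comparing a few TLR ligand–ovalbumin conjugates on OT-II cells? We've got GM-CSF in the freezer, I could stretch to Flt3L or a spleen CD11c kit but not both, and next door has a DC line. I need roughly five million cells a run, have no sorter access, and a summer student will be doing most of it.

I'd use the GM-CSF you have to make bone marrow DCs. One C57BL/6 mouse comfortably covers a run, the culture is easy for a student, and the cells present ovalbumin well to OT-II.

Seed 2 million marrow cells per 10 cm bacteriological dish in 10 ml RPMI with 10% FCS, 50 µM 2-mercaptoethanol and 20 ng/ml mouse GM-CSF. Add 10 ml on day 3, replace half on day 6, and gently collect the loose cells on day 7 or 8. Three or four dishes should be plenty. They are a mix of DCs and macrophages, so check CD11c, MHC II and baseline CD86 each run, and stick to one serum lot.

As for the alternatives:

- Flt3L is where I'd spend the money, particularly if you're comparing TLR3, 7 or 9 ligands or want to confirm your ranking in more physiological DCs. Eight or nine days at 100 to 200 ng/ml gives cDC1-like, cDC2-like and plasmacytoid cells, usable unsorted.
- The CD11c kit suits a small ex vivo confirmation, but you'd need several spleens per run, and the cells mature spontaneously overnight.
- The line is fine for practice if it's H-2b, though MHC II and TLR responses can be weak.

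Start with 10,000 to 20,000 DCs and 50,000 dye-labelled OT-II cells per round-bottom well, reading division on day 3. Pulse the DCs for about four hours with roughly 0.1 to 100 µg/ml ovalbumin equivalent, then wash before adding T cells. Include no antigen, ovalbumin alone, ovalbumin plus matched free ligand, and the 323-339 peptide.

TLR7 or 9 ligands left in GM-CSF DC cocultures can suppress division through both nitric oxide and prostaglandin E2. If a conjugate falls below ovalbumin alone despite washing, test 40 µM L-NMMA plus 10 µM indomethacin to block both. Report the uninhibited results too, since the rescued ranking may not hold in mice.

Put low-endotoxin ovalbumin on today's order, since ordinary grades carry enough LPS to hide differences between ligands. Also check that your GM-CSF is mouse, because human won't work.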